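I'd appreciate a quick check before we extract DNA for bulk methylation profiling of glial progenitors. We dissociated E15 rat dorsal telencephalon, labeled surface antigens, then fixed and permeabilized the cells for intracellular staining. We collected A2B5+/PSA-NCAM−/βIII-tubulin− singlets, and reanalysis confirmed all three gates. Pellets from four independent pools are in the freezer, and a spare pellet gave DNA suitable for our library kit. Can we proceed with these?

Yes, extract them as planned. Trouble arises when this tissue is sorted on A2B5 and PSA-NCAM alone, because most cells collected are then postmitotic neurons. Clearing those from a live preparation takes about a week in defined bFGF medium on fibronectin/laminin, with two passages.

Your βIII-tubulin gate has already excluded them, so you have no reason to start again with cultures. Process the four pellets together, check DNA quality and build the libraries, treating each pool as one replicate. State all three markers when you describe the population.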